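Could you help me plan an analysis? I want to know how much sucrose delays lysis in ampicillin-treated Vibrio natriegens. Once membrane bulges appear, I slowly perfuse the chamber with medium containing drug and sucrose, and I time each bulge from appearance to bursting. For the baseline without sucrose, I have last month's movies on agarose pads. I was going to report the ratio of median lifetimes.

Collect a new baseline first, using the same chamber, flow rate, ampicillin and medium switch, without sucrose. Even slow flow can detach bulges, which stop growing and persist, so your pad comparison could credit sucrose with a delay caused by perfusion.

In both arms, score detachment whenever a gap opens or a bulge moves independently. Report the detached fraction and lifetimes with and without those bulges. Treat detachment as a competing outcome, since discarding it preferentially removes long-lived bulges. Then judge sucrose against the flow-only arm, which also reveals whether your chamber differs from pads.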